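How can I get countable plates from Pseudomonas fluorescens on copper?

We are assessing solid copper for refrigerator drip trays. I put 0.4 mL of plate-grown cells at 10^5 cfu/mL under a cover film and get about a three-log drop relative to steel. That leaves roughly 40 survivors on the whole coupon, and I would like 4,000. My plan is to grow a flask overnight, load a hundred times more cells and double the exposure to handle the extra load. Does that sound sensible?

Try the extra cells, but keep your plates and your timing. Pre-culture and exposure are the changes most likely to move your result. E. coli, at least, is harder to kill after growth in liquid, and doubling the time could wipe out your gain in survivors.

It seems logical that more cells would mop up the copper, but solid metal need not act like a fixed dose. For E. coli in wet films, the fraction killed seems about the same from 10^5 to 10^9 cfu/mL. Support for that is slim, reports from different labs conflict, and you cannot assume it transfers to Pseudomonas.

Treat this as a prediction to test: survivors = density × volume × 10^(−R), so 10^7 × 0.4 × 0.001 gives your 4,000.

Prepare 10^5, 10^7 and 10^9 cfu/mL in 1/500 nutrient broth from each of three independent cultures, and expose them in one session. Calculate R = log10(steel count / copper count) and regress it on log10 density. If the slope's confidence interval rules out any change you care about, adopt 10^7 and report the modified inoculum.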